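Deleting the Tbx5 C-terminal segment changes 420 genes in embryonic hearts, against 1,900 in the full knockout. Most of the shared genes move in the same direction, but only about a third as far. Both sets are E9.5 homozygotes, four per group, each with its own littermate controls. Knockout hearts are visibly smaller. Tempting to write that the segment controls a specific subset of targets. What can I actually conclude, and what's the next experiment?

You can conclude that the segment is needed for full Tbx5 function, but not that it controls a specific subset. A uniformly weaker allele would give this pattern, with fewer genes reaching significance. The smaller knockout hearts also add secondary changes in stage and cell composition, so report knockout-only genes separately.

1. Plot deletion against knockout fold changes for all knockout-responsive genes. One slope near a third suggests general weakening. Test departures from that line, rather than comparing significance lists.
2. Check mutant protein abundance and nuclear localisation with an antibody to a retained region. Less protein could explain everything, while more, perhaps from lost autorepression, could mask a larger defect.
3. Next, sequence somite-matched wild-type, deletion, null and null heterozygous hearts together, around E8.5 before size diverges, ideally six per group. Heterozygotes provide the reduced-dose comparison. If the deletion raises protein, add deletion-over-null hearts and base your main comparison on whichever deletion genotype is nearest wild-type levels.

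Genes affected disproportionately by the deletion are your candidates for CUT&RUN, to distinguish lost binding from lost regulation.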